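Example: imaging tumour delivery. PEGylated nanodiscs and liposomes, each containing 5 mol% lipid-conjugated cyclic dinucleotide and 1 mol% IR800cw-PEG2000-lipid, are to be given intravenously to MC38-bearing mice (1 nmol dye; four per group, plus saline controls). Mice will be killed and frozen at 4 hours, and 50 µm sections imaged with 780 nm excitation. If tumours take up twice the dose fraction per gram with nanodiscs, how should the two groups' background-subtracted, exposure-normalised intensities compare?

If I follow one dye molecule, it starts on a PEG tether at a particle's surface, circulates for minutes to hours, and lodges in the tumour, where it may be endocytosed. Freezing then holds it in place until imaging.

My first question is whether its neighbours quench it more in one carrier. At 1 mol%, dyes sit roughly 8 nm apart in either membrane, and their charge and PEG tethers discourage stacking. To erase a twofold difference, each dye would have to be half as bright in nanodiscs as in liposomes. With matched surface densities, I expect only a small mismatch.

I also wonder whether it survives the wait. Serum proteins or endosomes may separate it from its carrier, but this dye tolerates endosomal acidity, and little should be destroyed in four hours. Once frozen, both groups' tissue is treated alike, and a 50 µm section absorbs very little near-infrared light, even if the agonist has caused some bleeding.

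I therefore expect the dye still to report local concentration when measured. The nanodisc group should show about twice the background-subtracted, exposure-normalised mean intensity of the liposome group, averaged over whole tumour cross-sections so that bright rims or vessels do not dominate.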